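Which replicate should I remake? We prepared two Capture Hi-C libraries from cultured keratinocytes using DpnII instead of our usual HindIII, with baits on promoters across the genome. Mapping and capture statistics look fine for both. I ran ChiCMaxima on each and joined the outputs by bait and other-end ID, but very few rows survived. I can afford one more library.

Best answer: Match calls by distance before remaking anything. For each call, find the nearest one for that bait in the other replicate, and choose a tolerance from those distances, starting at 20 kb even with DpnII. Sparse sampling shifts peaks between fragments in good libraries too. Exact agreement runs from under 10% for ChiCMaxima to about half for GOTHiC, whose loops are not necessarily better. Report exact and tolerant agreement with denominators. Experience varies between labs, so overlay smoothed profiles to check that peaks recur. Matches this broad cannot pinpoint individual enhancers.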